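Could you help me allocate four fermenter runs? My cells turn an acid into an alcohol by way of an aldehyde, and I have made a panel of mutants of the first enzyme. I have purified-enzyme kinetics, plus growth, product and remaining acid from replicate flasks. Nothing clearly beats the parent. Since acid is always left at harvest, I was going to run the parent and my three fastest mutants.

Give one of those vessels to the slowest mutant that still holds its flask titer. The acid does not prove that you need speed. Aldehyde made faster than it is cleared can damage the cells and be oxidized back to acid, and flasks may carry too little flux to reveal this.

First, retain every mutant that grows normally and produces about as much as the parent, allowing for replicate scatter. Do not mark any down for residual acid. Next, compute kcat × S/(Km + S) relative to the parent at several plausible substrate levels. Compare kcat/Km as well, because you don't know S inside the cell. Then run the parent, the slowest retained mutant, the top flask producer, and one from the widest activity gap remaining.

Sample product, acid and biomass throughout, and aldehyde if you can. Better growth and conversion at lower activity would suggest overload, which you can check by turning down the parent enzyme's expression. Support for this approach is limited, and slower is not always better. Repeat the winner and try it in fed-batch before making more mutants.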